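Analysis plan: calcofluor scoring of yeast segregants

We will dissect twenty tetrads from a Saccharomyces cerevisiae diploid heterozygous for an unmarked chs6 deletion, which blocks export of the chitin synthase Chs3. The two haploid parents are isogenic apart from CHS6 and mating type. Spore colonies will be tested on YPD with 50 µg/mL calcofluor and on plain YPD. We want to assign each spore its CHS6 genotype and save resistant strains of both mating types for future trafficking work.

The planned YPD plates are adequate for this analysis. They become unreliable when a second mutation partly restores chitin in an export-blocked strain, because that strain can still look fully resistant. A search for such suppressors calls for buffered synthetic complete plates as well. In this cross, however, the parents differ only at CHS6 and mating type. No suppressor is segregating, and every spore will be either wild type or chs6Δ. That is a large difference, which YPD with 50 µg/mL resolves.

The analysis will proceed as follows.

1. We will use tetrads with four viable spores, so that segregation can be checked within each one.

2. We will suspend each colony at a similar density and spot it on plain YPD and on YPD with dye. Both haploid parents will appear on every plate.

3. We will incubate at 30°C and photograph the plates after two to three days, once the resistant parent has grown well.

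4. We will accept a plate only if the chs6Δ parent grows and the wild-type parent is clearly inhibited. Otherwise, we will repeat the test on fresh plates.

5. We will score a spore as chs6Δ if it grows like the resistant parent, and as CHS6 if it is inhibited like wild type. A spore that grows poorly without dye will be restreaked before scoring.

6. We will expect two resistant and two sensitive spores per tetrad. Exceptions will be respotted from single colonies and, if they persist, checked by PCR across the locus.

7. We will determine the mating types of the resistant spores with standard tester strains.

No step depends on detecting a modest change in chitin, so a second medium, a dose series and a chitin assay are unnecessary. We will assign genotypes from the YPD plates and freeze resistant segregants of each mating type from tetrads that segregate two to two.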